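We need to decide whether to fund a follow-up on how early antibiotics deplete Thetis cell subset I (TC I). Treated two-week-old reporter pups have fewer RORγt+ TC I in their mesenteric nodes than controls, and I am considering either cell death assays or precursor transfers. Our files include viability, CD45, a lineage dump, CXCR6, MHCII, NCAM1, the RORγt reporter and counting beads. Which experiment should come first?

Reanalyse your files before paying for either, because you have not yet shown that cells were lost. TC I make very little RORγt, and a reporter gate ordinarily overlooks almost half of them at this age and site. If antibiotics merely dimmed the reporter, you would see the same apparent depletion.

Remove the RORγt requirement from the entire hierarchy. Within live CD45+ singlets, select dump-negative CXCR6− cells, then MHCII-high cells, then NCAM1+ cells, using a fluorescence-minus-one control for that last boundary. For each pup, total TC I equals final events × (beads added ÷ beads acquired) ÷ fraction stained. Tabulate the reporter-positive and reporter-negative shares alongside it.

Doubling your old counts would assume that treatment leaves expression unchanged. Breeding RORγt-Cre fate-mapping mice would not help much either, since most of the overlooked cells stay unmarked.

If the total falls, death assays are a reasonable next step. If it holds while the negative share rises, investigate RORγt regulation instead. Should treatment inflame the nodes, first validate the gate by sorting and sequencing its reporter-negative cells.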